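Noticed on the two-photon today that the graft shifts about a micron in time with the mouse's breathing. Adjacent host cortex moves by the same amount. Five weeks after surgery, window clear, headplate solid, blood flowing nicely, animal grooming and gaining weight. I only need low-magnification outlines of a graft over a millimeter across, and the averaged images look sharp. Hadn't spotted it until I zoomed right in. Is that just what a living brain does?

Yes, that's just what a living brain does. Each breath changes venous and cerebrospinal fluid pressure slightly, and the tissue moves with it, even under a good window. A micron is at the small end of normal, and graft and host moving together is what you'd hope to see. It amounts to a thousandth of your graft's width at most, and is probably less than a pixel at low magnification, so it won't affect your outlines.

Since your averages are already sharp, carry on as you are. If you later want to image spines or fine axons, save the individual frames and run a rigid registration before averaging.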